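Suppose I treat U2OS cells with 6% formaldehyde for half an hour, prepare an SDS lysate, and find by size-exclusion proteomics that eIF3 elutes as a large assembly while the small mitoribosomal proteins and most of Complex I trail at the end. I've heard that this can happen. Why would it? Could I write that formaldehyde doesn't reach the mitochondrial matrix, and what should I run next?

That pattern is what these conditions produce in U2OS cells. The 28S proteins come out as single polypeptides, as do most Complex I proteins, while eIF3 stays together. It is no evidence that either was unassembled before lysis.

The cause is unsettled. Crosslinks are what keep subunits joined in SDS, so the leading explanation is that these two complexes acquire too few. Alternatively, heavily crosslinked copies may be lost during clarification. Both sit in or face the matrix, but that doesn't demonstrate that location matters or that other matrix complexes behave alike. Leave out the claim about penetration. Nor is this a failure of mitochondria as a whole, since the inner-membrane MICOS complex survives.

To look for losses, save lysate before and after the spin and filter, reverse the crosslinks for 30 minutes at 95 °C, and immunoblot a subunit of each complex. Changing the fixative dose may or may not help, so make your assembly measurements by native separation. Use native extraction and size exclusion for 28S, and include a mild detergent for Complex I.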